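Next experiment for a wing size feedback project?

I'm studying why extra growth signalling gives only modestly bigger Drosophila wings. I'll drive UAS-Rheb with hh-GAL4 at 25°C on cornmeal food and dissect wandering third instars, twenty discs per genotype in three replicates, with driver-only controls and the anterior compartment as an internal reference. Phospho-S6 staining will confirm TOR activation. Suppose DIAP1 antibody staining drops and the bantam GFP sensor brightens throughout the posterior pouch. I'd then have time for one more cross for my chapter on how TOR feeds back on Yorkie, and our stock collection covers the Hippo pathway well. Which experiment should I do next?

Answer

Both results would point towards less Yorkie activity, since the sensor brightens when bantam falls and diap1 is a Yorkie target. The tempting follow-up is epistasis with warts RNAi or activated Yorkie. Whether that deserves your last cross depends on what else Rheb could do to these two readouts.

Cell size is one candidate. A cell with 50% more volume is only about 15% wider, and its protein content grows with it, so dilution is a weak explanation for a clear DIAP1 loss. Staining or mounting differences are also unconvincing, because the anterior compartment shares the same treatment and your signals move in opposite directions.

Protein synthesis and turnover are harder to dismiss. The sensor is GFP made from a constitutive transcript, and you are stimulating a major regulator of translation. Because GFP is stable and Rheb acts for days, even a modest gain in synthesis over dilution could produce visible brightening with bantam unchanged. DIAP1 has the opposite character, with a half-life well under an hour and degradation driven by Hid and Reaper. Cutting that half-life by a third would lower the protein by a third without any change in transcription, and stress from forced growth could plausibly do that. Both of your observations could therefore arise without Yorkie, and phospho-S6 would look the same either way.

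Epistasis would not resolve this. Removing Warts or activating Yorkie drives both targets so strongly that it could swamp an independent Rheb effect and pass for a rescue.

I would use the cross to put ex-lacZ into the hh-GAL4, UAS-Rheb experiment, comparing posterior to anterior nuclear signal against driver-only discs. It reports transcription of a third target, and increased translation would tend to raise beta-galactosidase, so a posterior decrease would be persuasive. An unchanged or higher signal would leave the feedback unproven. Your interpretation may well be right, but I am fairly confident this is the experiment the chapter most needs.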